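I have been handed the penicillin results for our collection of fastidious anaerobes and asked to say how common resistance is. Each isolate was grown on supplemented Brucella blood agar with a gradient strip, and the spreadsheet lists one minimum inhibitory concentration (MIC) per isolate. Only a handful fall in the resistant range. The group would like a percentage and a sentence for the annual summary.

Before I count anything, which results can I trust? Strips tend to read penicillin MICs low in these organisms, so resistant isolates could be sitting in my susceptible column. Rechecking the resistant handful would never find them, and a confidence interval only describes sampling error.

So I need agar dilution on the susceptible isolates as well. I will prepare doubling penicillin dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Each spot gets about 100,000 colony-forming units, with reference strains and drug-free controls alongside. After 48 hours anaerobically, I will apply the same breakpoint to both methods and report the agar dilution rate.

Could I just double the strip figure? No. Strips may miss around half the resistance, but the evidence for that size is thin. I will measure our own miss rate as false-susceptible results divided by all isolates resistant by agar dilution.

If the summary is due first, it must say that susceptible results are unconfirmed and true resistance may be substantially higher.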